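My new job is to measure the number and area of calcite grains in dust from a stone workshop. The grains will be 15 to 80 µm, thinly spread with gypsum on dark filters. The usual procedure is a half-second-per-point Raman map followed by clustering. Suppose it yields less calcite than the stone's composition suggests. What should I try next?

Before doubting the sampling, I should notice that this procedure treats "not recognised" as "not there". Signals that dwindle towards a boundary then cost every object its fringe, and cost the weakest their existence.

My grain edges could be landing in the background cluster, making the dust seem poor in calcite. Microplastic maps can fail this way, but experience varies among labs, and minerals might differ.

First I'll overlay the map on a photograph, rejoin split grains, and take longer spectra from visible grains left unassigned. Calcite among those, or consistently trimmed outlines, would support the idea. Finer steps should help but would be slow. I'd sooner take counts and areas from darkfield outlines checked against hand marking, identify each grain with roughly 20 s at its centre, and total the confirmed calcite.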